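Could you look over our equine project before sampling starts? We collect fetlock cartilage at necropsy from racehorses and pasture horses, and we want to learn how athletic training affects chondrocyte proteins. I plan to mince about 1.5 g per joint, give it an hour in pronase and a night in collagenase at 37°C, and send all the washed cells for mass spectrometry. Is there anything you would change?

Your cells would spend a warm night alive outside their matrix, and their response could obscure the effects of training. Put the fresh mince in 0.1% paraformaldehyde for 2 hours at 4°C, then rinse with PBS before adding pronase. Lightly fixed cartilage still gives up its cells, and roughly 7,000 proteins is a reasonable goal. A quick digest with translation inhibitors would still lose short-lived proteins.

Performance in horses needs checking, so split a few specimens and fix before or after digestion. Fixing first should give much less of the stress protein HMOX1.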